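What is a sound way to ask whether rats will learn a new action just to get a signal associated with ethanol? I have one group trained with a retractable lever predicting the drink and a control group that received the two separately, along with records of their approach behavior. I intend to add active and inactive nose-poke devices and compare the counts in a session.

Allow for about four sessions on consecutive days. One session is appealing because extinction is minimal, yet an ethanol cue's reinforcing effect can be absent initially, surface on only some later days, and be limited to lever-directed rats, called sign-trackers.

Classify the animals from training, then replace the fluid port with the devices. Withhold ethanol throughout. Give a 2.5-second cue for each of the first three active responses, continuing on variable-ratio 2, and nothing for inactive responses. Time 30 minutes from the first active response, ending at an hour for nonresponders.

Measure how far the active-minus-inactive difference in paired rats exceeds that in controls. Use one analysis of group, device and session, prespecify a comparison of sign-trackers with other paired animals, and correct for multiple tests.

Findings vary, so inspect your own daily curves. Late emergence comes from a single laboratory, whereas other laboratories' food cues commonly succeed in one session with no mention of habituation. Investigation of unfamiliar devices might hide an early preference, but that is unproven, and brief familiarization can still leave the first test blank.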